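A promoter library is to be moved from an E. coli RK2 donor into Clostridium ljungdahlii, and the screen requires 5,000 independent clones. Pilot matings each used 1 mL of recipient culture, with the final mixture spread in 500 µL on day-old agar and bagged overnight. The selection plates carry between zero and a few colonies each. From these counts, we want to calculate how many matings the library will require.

Half a millilitre on fresh, bagged agar stays wet. Each colony requires a recipient that stayed against a donor, so expected colonies equal N × f, recipients times transfer frequency, and matings needed equal 5,000/(N × f). Water lowers f, probably by loosening contact, so extrapolating these pilots inflates the workload.

Raise both factors first. Dry plates unsealed at 37 °C for one to two days and make them anaerobic. Spread cells from 40 mL of each partner in about 100 µL total, and let them dry completely, unbagged. The gain is uncertain, so remeasure f before calculating.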